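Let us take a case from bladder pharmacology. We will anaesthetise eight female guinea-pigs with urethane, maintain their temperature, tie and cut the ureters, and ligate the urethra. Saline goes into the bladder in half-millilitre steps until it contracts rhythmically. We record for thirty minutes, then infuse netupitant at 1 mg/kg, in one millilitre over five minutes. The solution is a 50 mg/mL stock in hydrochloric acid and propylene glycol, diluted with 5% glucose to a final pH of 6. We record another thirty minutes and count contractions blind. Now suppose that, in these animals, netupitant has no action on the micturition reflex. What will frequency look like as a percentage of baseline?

We should expect frequency to stay at about 100% of baseline, with individual animals scattering on either side.

The contractions arise because stretch of the bladder wall repeatedly triggers the micturition reflex. With the urethra ligated, the saline cannot escape, and with the ureters tied and cut, no urine can enter, even after we infuse extra fluid. The stimulus therefore stays nearly constant. Urethane gives long, steady anaesthesia while sparing the reflex, and we are holding temperature constant, so an established rhythm should generally persist over the hour or so that we need.

We might wonder about the acid and propylene glycol, since we have no vehicle group. For a guinea-pig of roughly 400 g, however, we need 0.4 mg of drug, which is only 8 μL of stock. Even if that stock were pure propylene glycol, it would make up less than 1% of the infusion and deliver about 20 mg/kg, far too little to be likely to depress the reflex. At pH 6, the remaining acid is trivial beside the buffering capacity of blood. We are essentially giving one millilitre of isotonic glucose slowly, a few percent of blood volume, which soon redistributes.

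If we count, say, twenty contractions in the first thirty minutes, we should count about twenty in the second, and the mean across our eight animals should show no consistent change.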